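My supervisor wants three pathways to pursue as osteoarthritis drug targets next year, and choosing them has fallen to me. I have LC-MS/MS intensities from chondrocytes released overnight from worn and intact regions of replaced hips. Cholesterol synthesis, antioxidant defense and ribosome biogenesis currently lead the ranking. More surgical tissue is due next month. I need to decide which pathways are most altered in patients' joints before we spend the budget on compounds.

This ranking is only useful if the protein levels existed in the hip. These cells were alive throughout digestion, and isolation itself raises proteins in all three leading categories. Identical handling doesn't guarantee that the effect cancels, since worn and intact regions may respond differently. A shorter digest with translation blocked wouldn't settle it either, because signaling persists and unstable proteins drain away. I need next month's cartilage fixed before isolation.

1. I'll immediately place about 1.5 g of fragments per region in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. That is gentle enough to allow cell release, whereas 4% might not be.
2. I'll digest at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation. Both go in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
3. I'll filter through 100 µm mesh, pellet at roughly 300 × g for 5 minutes, wash thoroughly in PBS, snap-freeze and store at −80°C.
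4. I'll lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. After reducing, alkylating and acidifying, I'll digest on S-Traps with trypsin, 1:10 by weight, for 2 hours at 47°C. Data-independent acquisition should cover about 7,000 proteins.
5. For several donors, I'll include matched halves fixed after digestion. I'll run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Fixing first should preserve BNIP3 and CDKN1C, with much less HMOX1, NOS2 and MMP3. Failing that, I'll mince finer and fix sooner.

Then I'll rebuild the ranking from tissue fixed first, comparing regions within patients. It remains an approximation of the joint, especially for surface receptors that proteases may cleave. The compound order can wait until then.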